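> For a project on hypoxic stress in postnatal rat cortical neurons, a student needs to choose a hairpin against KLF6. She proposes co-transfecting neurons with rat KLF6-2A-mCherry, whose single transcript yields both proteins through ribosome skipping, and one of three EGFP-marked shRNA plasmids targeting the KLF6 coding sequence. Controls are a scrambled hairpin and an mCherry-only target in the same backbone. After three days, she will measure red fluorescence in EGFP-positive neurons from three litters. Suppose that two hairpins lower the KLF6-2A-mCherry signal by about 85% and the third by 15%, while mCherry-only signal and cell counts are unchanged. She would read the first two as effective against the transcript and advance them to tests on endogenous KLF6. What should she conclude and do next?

I am being asked to trust red fluorescence as a stand-in for a KLF6 transcript, so I should check that link. Ribosome skipping makes separate proteins, which would matter if the treatment destroyed KLF6 protein. A hairpin acts on the shared message, though, and cutting it should reduce both products. Could stable mCherry hide knockdown? The plasmids arrive together, so there is little earlier pool, and any leftover protein would make 85% an underestimate.

What else separates the strong hairpins from scrambled? They might target mCherry, dampen the promoter or impair translation generally. Any of those should also lower the mCherry-only signal from the same backbone, and it is unchanged. They might kill neurons and leave dim survivors, but the counts are unchanged too.

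The KLF6 reporter also brings an active transcription factor that the control lacks. If excess KLF6 harmed the cells, knocking it down should tend to preserve bright neurons, which works against the observed drop. If KLF6 stimulated its own plasmid's promoter, that could exaggerate the percentage, but the hairpin would still have to suppress KLF6 to start the effect. Neither changes which hairpins I would pick.

I also wonder about uneven delivery, since a green neuron need not contain the red plasmid. Co-transfected plasmids usually enter together, however, and I see no reason for two hairpins to exclude only the KLF6 plasmid across three litters. Selecting on green also keeps successfully silenced cells in the measurement. The weak third hairpin further suggests that merely expressing a hairpin does not produce the large loss.

The native message could differ in folding and abundance, and its protein may turn over at a different rate, so I would not promise 85% depletion there. She is not claiming that, and her next experiment measures it directly.

I am confident that her reading is sound. She should conclude that the first two hairpins are effective against the KLF6-containing transcript, set the third aside, and advance both to the endogenous tests as proposed.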